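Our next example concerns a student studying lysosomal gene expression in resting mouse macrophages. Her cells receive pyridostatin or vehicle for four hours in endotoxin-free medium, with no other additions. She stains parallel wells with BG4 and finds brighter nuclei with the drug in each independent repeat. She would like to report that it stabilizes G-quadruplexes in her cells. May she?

Yes, she may. Copying a functional assay's conditions becomes risky when macrophages receive lipopolysaccharide with or before pyridostatin, because that stimulus can wipe out the rise in BG4 staining. Her cells were never stimulated, so her parallel wells already compare the ligand alone with vehicle. She should quantify them as usual, dividing mean nuclear intensity with the drug by the vehicle mean within each repeat. Ratios consistently above one support stabilization at her dose, although they do not establish that it causes any change in lysosomal genes.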